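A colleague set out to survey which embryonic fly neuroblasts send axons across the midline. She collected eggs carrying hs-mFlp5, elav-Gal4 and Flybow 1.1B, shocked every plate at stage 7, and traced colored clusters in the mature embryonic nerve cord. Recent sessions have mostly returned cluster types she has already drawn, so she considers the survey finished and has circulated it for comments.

**Review:** The repetition may reflect shock timing. Recombination appears to occur after neuroblasts delaminate, so stage 7 treatment undersamples late arrivals, around a fifth of lineages. Retain these embryos for early lineages and shock a separate cohort once at stage 11, about 6–7 hours after laying at 25°C. Since this explanation is inferred, check whether new types emerge. Also compare the drawings with dye-labeled lineages before declaring any crossing absent. Switching often comes after the first division, leaving the earliest neurons and their axons out of the clone.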